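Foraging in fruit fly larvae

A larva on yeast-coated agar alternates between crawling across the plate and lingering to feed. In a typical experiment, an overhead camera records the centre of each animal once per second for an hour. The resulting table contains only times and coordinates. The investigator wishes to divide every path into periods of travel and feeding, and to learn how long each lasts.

Use a hidden Markov model with Student's t emissions. Movement contains outliers even after log transformation, and Gaussian emissions let one lurch force a switch, splintering long bouts. Heavy tails limit that frame's influence.

From successive velocities, set the reversal flag r = 1 when v₁·v₂ < 0. This replaces turning angle, which is unreliable in slow animals. Calculate speed and acceleration, |v₂−v₁|/Δt, substituting |v₂+v₁|/Δt at reversals. Their correlation can help identify lingering. Transform both by asinh(value/noise), measuring noise on an immobilized larva.

For this feature pair x, the emission is proportional to

pʳ(1−p)¹⁻ʳ |S|^(−1/2) (1+q/5)^(−3.5),

where p is the state's reversal probability, μ its mean, C the covariance, S = 0.6C and q = (x−μ)ᵀS⁻¹(x−μ).

Begin with two states differing slightly in speed. Alternate forward-backward passes with posterior-weighted updates, sharing C and fixing the switching probability at Δt/τ, with τ initially 86,400 s. After convergence, release both constraints for one pass.

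Experience with this approach comes from nematodes, so check larval bouts against video. Vary and report τ, since durations depend on it.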